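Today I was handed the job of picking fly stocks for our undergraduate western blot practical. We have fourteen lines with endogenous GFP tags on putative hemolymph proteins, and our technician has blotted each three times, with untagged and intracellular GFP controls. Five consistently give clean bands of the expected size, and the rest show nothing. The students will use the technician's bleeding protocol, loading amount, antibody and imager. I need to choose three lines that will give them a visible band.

A quick tally would mislead if I were estimating how many of these proteins circulate, because real ones often give blank lanes. For that, I would need the detection rate of similarly tagged, known hemolymph proteins. But I only need bands that show up under the very protocol already tested, and the technician measured that directly. A blank line is unsuitable for class whether or not its protein circulates, so an extra panel would change nothing. I'll take the three clearest of the five and start expanding those stocks.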